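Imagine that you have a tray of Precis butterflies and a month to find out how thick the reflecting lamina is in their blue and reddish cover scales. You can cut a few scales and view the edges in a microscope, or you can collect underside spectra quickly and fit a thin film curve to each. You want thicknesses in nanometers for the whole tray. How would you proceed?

Do both on several patches first. In Precis, spectra can run about 60 nm redder than sections predict, so your fits can read some 20 nm thicker than your cuts. Not every lab sees this, so look for yourself, after checking both instruments against a known film. If there is no steady shift, fit as usual. If there is one, try your own offset and test it on other patches. That may reconcile the numbers, but it won't tell you which is true, and the cause remains open. When they disagree, report both thicknesses.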